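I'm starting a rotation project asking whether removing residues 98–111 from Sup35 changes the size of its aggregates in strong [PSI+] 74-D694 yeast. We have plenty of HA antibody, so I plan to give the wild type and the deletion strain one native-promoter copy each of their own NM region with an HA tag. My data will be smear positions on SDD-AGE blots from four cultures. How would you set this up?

Leave out NM-HA. This deletion makes aggregates slightly larger, and even one matching copy of the fragment erases the difference, so you would wrongly call the mutant normal. Extra chaperone binding to the fragment might be responsible, although a direct effect on the aggregates is also possible.

Run the tracer-free strains on one gel at matched Sup35 levels, detect with anti-Sup35, and draw your size conclusion there. If you need HA later, integrate allele-matched, full-length Sup35 tagged between M and C, and adopt it once it reproduces the untagged result.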